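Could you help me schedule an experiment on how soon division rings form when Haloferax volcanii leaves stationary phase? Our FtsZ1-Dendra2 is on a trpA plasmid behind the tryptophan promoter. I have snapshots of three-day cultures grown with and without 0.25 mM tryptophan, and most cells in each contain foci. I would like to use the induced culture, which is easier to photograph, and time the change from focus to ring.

Start from the uninduced culture, or you may end up timing the fate of inclusion bodies. Even mild continuous induction tends to leave one large, bright focus, and you should expect nearly half the cells to retain foci after 18 hours of regrowth. Promoter leak can mark just as many stationary cells, but with several small spots about a tenth as bright. Those give way to rings in roughly 6 hours and are gone by about 12.

First, grow the preculture without tryptophan, which your trpA plasmid allows. Dilute it into fresh medium, keeping one flask uninduced. In case you need more signal, induce parallel flasks at dilution, titrating between 0 and 0.25 mM.

Next, run a pilot at 0, 6, 12 and 18 hours with fixed settings that detect dim spots without saturating bright ones. Score rings separately, and record spot number, size and intensity above background. Reduce or shorten any induction that leaves persistent bright foci.

Finally, sample densely around the time rings emerge. Trust your pilot over my timings, which come from one fusion whose aggregation is only inferred.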